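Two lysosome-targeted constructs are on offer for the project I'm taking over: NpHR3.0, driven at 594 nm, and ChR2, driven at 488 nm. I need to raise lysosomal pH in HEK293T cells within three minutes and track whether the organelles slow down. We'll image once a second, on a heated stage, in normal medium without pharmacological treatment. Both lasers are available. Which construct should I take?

ChR2 looks more direct, since it conducts protons and NpHR3.0 moves chloride. But that ranks tools by what they do in isolation, and mine will operate beside a transporter that is constantly building the gradient. Ion flow changes the voltage that such a transporter works against, so an apparent drain can end up helping it fill the compartment.

With no drugs in the dish, V-ATPase is free to respond. ChR2 then acidifies HEK293T lysosomes over roughly 70–150 seconds, probably because cation efflux permits more pumping than the leak removes. That falls right inside my window. I'd be attributing any change in movement to a pH rise while pH was falling.

I have to choose by measured net effect, because proton permeability doesn't predict it: ChR2 alkalinises only with the pump blocked. I'll take NpHR3.0, whose ability to raise pH in these cells is an observation I couldn't have deduced. I'll coexpress lysosomal pHluorin, stimulate at 594 nm and image with dim 488 nm light. Before analysing any tracks, I'll require F/F0 to climb over one to three minutes while identically illuminated tag-and-reporter cells stay flat.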